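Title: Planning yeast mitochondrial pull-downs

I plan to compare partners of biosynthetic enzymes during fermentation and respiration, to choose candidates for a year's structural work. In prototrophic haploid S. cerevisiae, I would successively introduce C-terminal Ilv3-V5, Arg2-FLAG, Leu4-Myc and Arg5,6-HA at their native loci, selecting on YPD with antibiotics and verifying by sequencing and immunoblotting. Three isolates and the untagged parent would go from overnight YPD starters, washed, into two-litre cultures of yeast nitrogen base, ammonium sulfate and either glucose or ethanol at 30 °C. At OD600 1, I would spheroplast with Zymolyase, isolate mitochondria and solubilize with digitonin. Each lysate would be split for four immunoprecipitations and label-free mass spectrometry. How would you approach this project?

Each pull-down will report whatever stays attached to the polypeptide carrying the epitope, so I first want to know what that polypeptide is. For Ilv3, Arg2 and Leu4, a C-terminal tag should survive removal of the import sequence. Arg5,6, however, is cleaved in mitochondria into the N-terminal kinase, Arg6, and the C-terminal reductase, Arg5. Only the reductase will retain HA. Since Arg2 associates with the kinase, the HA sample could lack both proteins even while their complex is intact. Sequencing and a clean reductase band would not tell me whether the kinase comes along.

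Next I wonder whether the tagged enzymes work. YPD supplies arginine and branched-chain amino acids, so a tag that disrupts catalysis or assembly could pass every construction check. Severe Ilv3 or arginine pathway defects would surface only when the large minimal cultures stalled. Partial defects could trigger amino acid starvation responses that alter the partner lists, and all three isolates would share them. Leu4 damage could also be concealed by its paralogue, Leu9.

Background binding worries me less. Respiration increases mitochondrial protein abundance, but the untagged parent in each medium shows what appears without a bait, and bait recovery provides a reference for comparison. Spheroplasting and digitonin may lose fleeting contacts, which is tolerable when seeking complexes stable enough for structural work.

Can I judge the tags one at a time, though, when they will share a cell? Arg2 and the Arg5,6 products belong to one pathway and at least partly to one complex, so two individually tolerable disturbances could together stop arginine synthesis. Having HA on the reductase does not clear the pair, since I do not know whether the reductase joins a larger assembly. The combined strain could therefore pass every check on YPD and barely grow in minimal medium. Supplying arginine would only hide the defect and repress the pathway under study.

That failure is not certain, but nothing requires these baits to share a strain. I would put Arg2-FLAG and Arg5,6-HA in separate strains, reading HA as a reductase bait. Before committing to two litres, I would confirm that each finished strain grows like the parent in small cultures of both unsupplemented media, rediluting once so that stored nutrients cannot disguise a requirement.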